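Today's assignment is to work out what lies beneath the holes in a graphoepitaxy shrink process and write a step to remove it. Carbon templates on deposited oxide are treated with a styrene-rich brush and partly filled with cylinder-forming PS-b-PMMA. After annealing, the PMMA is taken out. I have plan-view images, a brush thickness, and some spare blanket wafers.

The walls and floor are different materials, so I cannot read their wetting from the brush composition. Carbon may turn PS-wetting while the oxide still prefers PMMA. That sounds helpful for anchoring the cylinder, but inside PS-wetting walls such a floor takes a separate coat of PMMA blocks. Their PS partners stack on top and cut the cylinder off. An etch sized for the brush could fall short roughly tenfold.

Here is my order of work.

1. I will prepare four blanket coupons: carbon and oxide, each with and without our brush, using the actual grafting bake.

2. Each gets lamellar PS-b-PMMA at 1.25 times its period L0, an anneal, and optical inspection. Symmetric wetting favors nL0 and asymmetric wetting favors (n + 1/2)L0, for integer n. With PS on top, islands therefore signal a PS-wetting substrate and holes a PMMA-wetting one. Hot anneals bring the top surface near neutrality, so I will read everything against bare oxide, which prefers PMMA.

3. If the walls prefer PS and the floor PMMA, I expect a plug tens of nanometers thick. A neutral or PS-wetting floor should leave little, though that rests on simulation and any retuned floor would need sectioning. If the walls prefer PMMA, this prediction does not apply.

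4. I will measure the polymer under developed holes by cross-sectional TEM. This matters most, since plugged holes look open in plan view.

5. I will set a directional oxygen etch to thickness divided by in-hole rate, add overetch, and check that the remaining mask can withstand the fluorocarbon oxide etch.

6. After transfer and stripping, I will inspect opening and diameter in the oxide.

The thickness will need remeasuring whenever geometry, fill or grafting changes.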